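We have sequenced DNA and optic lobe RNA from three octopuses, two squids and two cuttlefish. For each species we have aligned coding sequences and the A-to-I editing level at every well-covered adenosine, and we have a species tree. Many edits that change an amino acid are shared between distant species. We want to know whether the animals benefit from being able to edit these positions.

Consider how a shared site arises. A genomic G may mutate to A and survive because editing repairs the transcript. Alternatively, making both proteins may be useful. Both histories require G to be tolerated, so both yield strong edits that restore ancestral amino acids. Discarding those sites cannot separate the explanations.

Their futures differ, however. If editability has no value, each site prefers A or G, and those preferring G should become genomic G at least at the neutral rate. Keep all sites and test this on each ancestor-to-descendant path.

1. Substitution erases editing, so omit the tested descendant when calling ancestral editing and filtering for conservation. Require editing in two other species, at least one descending from that ancestor, and average their levels.
2. Count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw).
3. Assume weak sites prefer A and stronger unwanted editing is purged at least as efficiently. Then at most NA = S × Nw/Sw strong sites prefer A, leaving at least NG = N − NA preferring G.
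4. Measure background nonsynonymous and synonymous A-to-G rates, RN and RS, at ancestral adenosines retained in two other species.
5. The minimum expected number of substitutions is therefore NA × RN + NG × RS.
6. Repeatedly draw every editing and substitution rate from a normal distribution with binomial variance, then NA and both substitution counts from Poisson distributions. P is the fraction of totals at or below the count observed at strong recoding sites.
7. Estimate the adaptive fraction by removing a never-substituting share of N until the simulated median matches that count.

A deficit supports adaptation collectively, without identifying sites. Overlapping paths are not independent, and short ones lack power. Labs' coleoid results conflict for unresolved reasons, so vary species sampling and the ancestral editing rule separately. Also try other trees, other thresholds, and background rates from edited genes, over 200 bases from recoding sites.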